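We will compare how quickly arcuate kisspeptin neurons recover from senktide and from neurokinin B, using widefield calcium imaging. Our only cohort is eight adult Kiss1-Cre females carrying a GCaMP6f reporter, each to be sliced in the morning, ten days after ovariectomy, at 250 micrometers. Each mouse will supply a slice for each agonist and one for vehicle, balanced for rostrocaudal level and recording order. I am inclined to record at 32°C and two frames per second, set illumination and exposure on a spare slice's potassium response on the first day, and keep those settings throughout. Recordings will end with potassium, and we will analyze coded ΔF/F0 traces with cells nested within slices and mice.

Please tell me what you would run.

My first question was whether settings chosen on one spare slice could distort recovery times. Clipped peaks would do so, but potassium should drive the cells near the top of their fluorescence range, making it a sensible reference. A genetically encoded reporter line should also vary less between mice than viral injections would. I see little reason to adjust exposure from slice to slice.

Bleaching could pass for recovery, and spontaneous activity after ovariectomy could pass for a lingering response. Your vehicle slices should reveal both, while the closing potassium challenge helps distinguish a recovered cell from a dead one. Giving each agonist its own slice avoids carryover and cross-desensitization. Two frames per second and GCaMP6f are amply fast for a decline likely to take minutes, and your nesting respects the fact that there are eight animals.

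Neurokinin B is more vulnerable to tissue peptidases and less selective among tachykinin receptors than senktide. Those properties could contribute to a difference, but they are part of how the two agonists behave in a slice. They would undermine only a narrower claim about dissociation from the NK3 receptor.

The risk I cannot dismiss from your description is that potassium arrives before recovery is complete. Senktide responses may outlast application by many minutes, though I am unsure how long in your chamber. Ending early, or dropping cells that stay elevated, would remove the slowest recoveries and shrink the very difference you want to measure.

I would run your design with the same generous washout before potassium in all three conditions, provisionally forty minutes. Measure time from the start of washout to a sustained fall to half the peak response, keeping viable cells that never get there in the nested analysis as censored observations.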